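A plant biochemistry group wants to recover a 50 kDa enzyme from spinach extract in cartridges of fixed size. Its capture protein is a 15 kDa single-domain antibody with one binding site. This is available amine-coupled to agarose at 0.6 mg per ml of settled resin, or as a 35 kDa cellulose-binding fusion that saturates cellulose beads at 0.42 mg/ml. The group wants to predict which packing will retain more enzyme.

Every retained enzyme occupies a working site, so capacity follows from counting sites.

A resin carrying L mg/ml of ligand with total mass M kDa contains D = 1,000L/M nmol/ml. Here D is 40 for agarose and 12 for cellulose.

Each ligand offers s usable sites, of which a fraction e work. Bound enzyme is therefore Dse nmol/ml. For a target of T kDa, this gives:

Capacity in mg/ml = DseT/1,000.

Dividing one resin's capacity by the other's cancels s and T. The oriented fusion wins only if its gain in efficiency exceeds its loss in density, so judging by orientation alone omits the larger factor here.

With provisional efficiencies of 0.5 for coupling and 0.75 for anchoring, agarose holds 1.0 mg/ml and cellulose 0.45. Even perfect anchoring would reach only 0.6. Choose agarose and load to 80%.

These efficiencies are borrowed from streptavidin and need checking. Overload each resin with enzyme for 30 minutes, subtract the enzyme in the flow-through and washes from the input, and measure what elutes.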